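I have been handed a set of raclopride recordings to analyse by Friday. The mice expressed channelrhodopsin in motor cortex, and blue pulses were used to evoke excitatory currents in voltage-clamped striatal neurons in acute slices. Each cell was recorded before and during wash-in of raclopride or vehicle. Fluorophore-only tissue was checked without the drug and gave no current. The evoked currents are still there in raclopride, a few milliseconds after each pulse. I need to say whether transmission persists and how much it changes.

A light-evoked response contains both what the opsin does and any reaction to the light itself. In a behaving mouse, a drug can enlarge that second part, perhaps because flashes rouse a sedated animal, so I would need opsin-free mice on the same drug before claiming survival.

These are slices, though. Nothing here can see a flash or be roused, and I am measuring fast synaptic currents. The existing light control is adequate. I will calculate each cell's amplitude change, compare raclopride with vehicle, and report the remaining current with its confidence interval.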